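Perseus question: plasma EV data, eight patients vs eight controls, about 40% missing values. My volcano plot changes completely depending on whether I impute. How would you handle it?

I'd use the unimputed data for the main analysis and report on/off proteins separately. With 40% missing, Perseus's downshifted imputation can both create hits and bury real ones, because it assumes every gap means low abundance.

- Remove contaminants, reverse hits and proteins only identified by site, then log2 transform.
- Plot identifications per sample. If one group has consistently fewer, check EV yield, run order, and platelet or lipoprotein contamination first, since imputation turns that imbalance into apparent biology.
- Filter for at least five or six valid values in each group, and subtract column medians if the distributions are comparable.
- Run a two-sample test with permutation FDR 0.05 and S0 of 0.1.
- From the unfiltered matrix, list proteins seen in at least six of one group and at most one of the other. Treat these as candidates, since they may be your most interesting proteins.

As a sensitivity check, filter for six valid values in at least one group and impute per column with width 0.3 and downshift 1.8. Repeat a few times, because the draws are random. Hits that survive both approaches are your strongest, and those needing imputation deserve a look at the peptide evidence.

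If filtering leaves too little, try proDA in R, which models dropout without filling in values.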